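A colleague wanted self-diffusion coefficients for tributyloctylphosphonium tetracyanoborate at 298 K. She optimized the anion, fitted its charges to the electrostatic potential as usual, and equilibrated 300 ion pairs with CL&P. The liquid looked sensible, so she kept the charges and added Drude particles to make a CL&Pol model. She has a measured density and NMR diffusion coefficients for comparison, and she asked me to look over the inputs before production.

I would replace the anion charges first. On tetracyanoborate, potential-fitted CHELPG charges can make the anions aggregate once they are polarizable, slowing both ions roughly four- to sevenfold. Her sensible CL&P run does not rule this out.

She should load the anion wavefunction into Multiwfn and compute atomic dipole moment corrected Hirshfeld (ADCH) charges, which partition the electron density directly. After averaging equivalent atoms, she should enforce q_B + 4q_C + 4q_N = −1, with no charge scaling. These values go into the topology before the Drudes are regenerated, so that each core and its Drude sum to the ADCH charge.

She must also scale Lennard-Jones well depths for cation–anion pairs only, confirming this in the generated coefficients. Scaling like-ion pairs too can leave the density low and diffusion ten to twenty times too fast.

Before production, she should compare density and diffusion with her measurements and check that close anion–anion contacts have not grown relative to CL&P. Those checks matter because support for this choice is limited to phosphonium salts at room temperature.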